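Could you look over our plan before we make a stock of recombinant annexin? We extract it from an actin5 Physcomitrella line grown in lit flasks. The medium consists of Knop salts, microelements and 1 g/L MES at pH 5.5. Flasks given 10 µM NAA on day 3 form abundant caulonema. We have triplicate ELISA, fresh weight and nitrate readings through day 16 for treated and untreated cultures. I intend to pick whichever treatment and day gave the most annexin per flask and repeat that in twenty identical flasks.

Readings like yours arise from two things changing together: the moss builds tissue by photosynthesis, and each gram accumulates or loses recombinant protein. The auxin NAA promotes caulonema and can raise actin5-driven product per gram, sometimes at the expense of growth. Annexin per flask captures both effects.

Such cultures can mislead when the medium contains 1% glucose or sucrose. Sugar also produces caulonema, yet most of the product can disappear over two to three weeks, even after a reassuring early assay. Your medium contains no sugar, and you have measured the protein across the whole harvest window. Go ahead as you propose.

1. For every flask and date, multiply annexin per gram of fresh weight by the fresh weight available for harvest.
2. Plot the means with the individual replicates, and select the treatment and day with the greatest total. Where the difference is within the replicate scatter, take the shorter or simpler option.
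3. Look at nitrate around that date. If it is nearly gone, or you noticed browning, be punctual about harvesting, because product may soon fall even if you feed.
4. Inoculate the twenty flasks at the density you used before, for which about 100 mg dry weight per litre is usual. Match the medium, volume, lighting and shaking.
5. If NAA comes out ahead, apply 10 µM on day 3 again. There is little reason to raise the dose.
6. Monitor weight, nitrate and annexin in three of the flasks to confirm that they follow the earlier curve, then collect the whole set on the chosen day.

Your existing data are sufficient for this decision. You would need a fresh time course if you moved to a reactor, where the peak can fall on a different day.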